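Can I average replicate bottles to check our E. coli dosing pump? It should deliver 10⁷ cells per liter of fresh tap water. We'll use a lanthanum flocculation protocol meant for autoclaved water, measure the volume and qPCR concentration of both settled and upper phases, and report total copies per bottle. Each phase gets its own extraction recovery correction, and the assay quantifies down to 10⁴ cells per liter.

Unequal extraction from flocs and liquid would be the usual objection, but your separate corrections cover it.

Changing from sterilized to fresh water does catch the eye, since a separation can depend on the sample's chemistry. Lanthanum may fail to concentrate cells in fresh tap water, probably through low alkalinity, which is why people who keep only the flocs add 20 mM bicarbonate first.

That undercount requires throwing the uncaptured cells away, however, and you count them. Poor capture just moves copies from one term of your sum to the other. Homogenize each phase, multiply its corrected concentration by its volume, add the two, and average the bottle totals as usual.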